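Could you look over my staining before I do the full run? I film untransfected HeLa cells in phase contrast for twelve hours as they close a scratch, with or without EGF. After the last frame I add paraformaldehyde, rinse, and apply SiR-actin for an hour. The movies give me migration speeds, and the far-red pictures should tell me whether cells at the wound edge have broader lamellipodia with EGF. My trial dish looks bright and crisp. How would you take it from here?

Keep your stain and carry on. The order of your steps settles the one question I would have had about it. When living HeLa cells sit in SiR-actin for hours, it stabilises their filaments and can produce aggregates and blebs, and verapamil makes this worse. For fluorescence during the movie, I would have suggested SiR-XActin. Your cells migrate without any probe and meet it only after the paraformaldehyde, when they can no longer move or reshape themselves. Its tight binding is then useful, since the signal stays through rinsing.

Fix every dish at the same time after scratching, and add the fixative gently to preserve thin protrusions. Use 500 nM SiR-actin throughout, wash, and image with identical settings below saturation. Verapamil is unnecessary because fixed cells do not pump dye out.

Choose fields at regular intervals along the wound. With the treatment labels hidden, measure lamellipodial width perpendicular to the cell edge. For speed, divide the area closed by twice the wound length and by the elapsed time. Compare treatments across at least three independent experiments.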